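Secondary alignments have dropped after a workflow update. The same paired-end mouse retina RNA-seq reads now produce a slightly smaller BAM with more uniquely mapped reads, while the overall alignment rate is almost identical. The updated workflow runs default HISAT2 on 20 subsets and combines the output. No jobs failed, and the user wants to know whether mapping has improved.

Rerun one sample as a single process, holding everything else fixed. For secondary alignments and unique reads, calculate 100 × (merged − unsplit) / unsplit.

Losing around a tenth of secondary alignments while gaining a percent or two in unique reads is consistent with splitting. Each process learns fewer splice junctions and likely overlooks competing placements, so ambiguous reads appear unique without being mapped more accurately. Alignment rate conceals this exchange.

Those sizes are unconfirmed for mouse, so rely on your rerun. Use a few multithreaded processes, and divide all samples the same way.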